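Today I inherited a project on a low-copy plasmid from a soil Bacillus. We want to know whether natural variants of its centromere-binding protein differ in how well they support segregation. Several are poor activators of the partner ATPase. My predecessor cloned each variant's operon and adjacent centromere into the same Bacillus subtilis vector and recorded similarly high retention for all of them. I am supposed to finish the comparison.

A plasmid that makes its partition proteins beside their binding site can remain stable despite substantial biochemical defects. So these counts tell me what that arrangement tolerates, but I can't yet call the variants equivalent. Switching to a constitutive promoter wouldn't settle it.

I need two compatible plasmids. The one I score will retain the centromere, with no partition or killing genes. The other will be low-copy and express each entire operon. I'll try wild type and empty vector first, choosing expression for full stabilization by wild type, whatever the native level is.

Then I'll maintain selection for the expression plasmid alone and plate early and often. From the carrier fractions n generations apart, I get L = 1 − (Fₙ/F₀)^(1/n). I'll divide by the wild-type rate and show the empty-vector ceiling. Protein abundance, copy number, DNA and partner binding, and self-association all need checking before I blame activation.

Small differences might become hundredfold ones, but that precedent is only from mini-F. Reporting both arrangements will show whether it extends to Bacillus. I won't treat the sensitized rates as natural ones.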